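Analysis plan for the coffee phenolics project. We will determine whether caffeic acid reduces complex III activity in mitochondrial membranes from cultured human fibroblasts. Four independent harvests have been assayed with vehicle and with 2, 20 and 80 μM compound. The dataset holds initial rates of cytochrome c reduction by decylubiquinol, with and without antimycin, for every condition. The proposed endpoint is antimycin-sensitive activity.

Caffeic acid is an electron donor in an assay that measures electron transfer. It could raise the antimycin background and depress our endpoint without inhibiting anything, despite dose-matched blanks. The primary figure will therefore show total (T), insensitive (B) and sensitive (T − B) rates on a shared absolute axis. We will split each within-harvest change from vehicle into ΔT and ΔB, with confidence intervals across harvests. Decreased T with stable B will support inhibition. Increased B with ΔT tightly around zero will be reported as suspected interference.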